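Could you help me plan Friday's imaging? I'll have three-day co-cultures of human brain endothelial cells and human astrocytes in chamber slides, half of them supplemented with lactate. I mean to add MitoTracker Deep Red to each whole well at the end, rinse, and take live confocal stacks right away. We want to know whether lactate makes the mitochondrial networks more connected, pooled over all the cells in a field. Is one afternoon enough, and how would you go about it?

MitoTracker fluorescence shows where labeled mitochondria are, but does not itself say which cell they came from. That causes trouble when only donors are stained and signal in astrocytes is read as transfer, which is why such donors get about a day of washout. You are staining every cell together and measuring networks regardless of origin, so one afternoon is fine.

1. Warm the microscope chamber to 37 °C and turn on the carbon dioxide beforehand, so that the cells and the focus stay stable.
2. Make up 100 nM MitoTracker Deep Red FM in two batches of warm medium, one with lactate and one without. Each well should stay in its own condition throughout.
3. Replace the medium with the appropriate staining solution and return the slide to the incubator for 20 minutes. Start the slides at intervals that match your imaging pace.
4. Wash three times with the corresponding dye-free medium, pipetting against the wall to protect the cell layer, and go directly to the microscope.
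5. Set the far-red channel on a control well, using gentle illumination and avoiding saturated pixels. Saturation can make separate mitochondria appear joined. Leave those settings fixed.
6. Take stacks through the full cell layer at preset positions, alternating between lactate and control wells so that neither is always imaged later.
7. Run all the stacks through one segmentation routine. Measure branches per network and mean branch length, pooling the cells in each field as you intended.
8. Combine the fields into one value per well, and treat separately prepared co-cultures as your replicates.

Go ahead with staining and imaging on Friday, and compare those connectivity measures between the lactate and control wells.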